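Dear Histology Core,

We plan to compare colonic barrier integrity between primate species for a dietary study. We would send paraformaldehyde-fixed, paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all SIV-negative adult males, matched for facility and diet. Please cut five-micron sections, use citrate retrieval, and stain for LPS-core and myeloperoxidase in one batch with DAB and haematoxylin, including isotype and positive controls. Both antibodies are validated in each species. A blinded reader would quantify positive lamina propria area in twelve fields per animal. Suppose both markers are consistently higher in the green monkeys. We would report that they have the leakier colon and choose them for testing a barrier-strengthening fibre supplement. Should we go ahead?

Brown area in these sections could come from bound antibody, endogenous peroxidase or pigment in colonic macrophages. The last two might differ between species and raise both markers together, but they would also appear on the isotype slides, so I consider them covered. Validation in both species and staining in one batch make a simple technical difference less likely. SIV status, sex, diet and facility are also accounted for.

I next wonder whether two equally tight colons could give this result with entirely specific staining. LPS in the lamina propria depends on how much recognisable LPS is in the lumen, how readily it crosses and how long it persists. Only the second is permeability. Core antibodies generally recognise a subset of bacterial LPS, often enterobacterial, and host species can retain different floras despite shared food and housing. Their macrophages may also retain or clear that material differently. Antibody validation does not equalise either factor.

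Myeloperoxidase offers some reassurance, because it suggests a neutrophil response accompanies the LPS. However, it is not independent evidence of leakage. A heavier enterobacterial load could both supply more antigen and recruit more neutrophils, and baseline neutrophil abundance may itself differ between species. Leakiness remains a plausible explanation, but if it is the wrong one, the supplement would be tested in animals with no barrier deficit to correct. Fibre could even lower both stains by changing the flora and appear to have repaired the barrier.

I would go ahead with the staining, with one precaution before calling the green monkeys leakier or selecting them: compare labelled tracer flux across fresh colonic biopsies from both species in Ussing chambers. I would be fairly confident that the stains show more detectable LPS and myeloperoxidase, but I see a moderate risk that this reflects something other than permeability.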